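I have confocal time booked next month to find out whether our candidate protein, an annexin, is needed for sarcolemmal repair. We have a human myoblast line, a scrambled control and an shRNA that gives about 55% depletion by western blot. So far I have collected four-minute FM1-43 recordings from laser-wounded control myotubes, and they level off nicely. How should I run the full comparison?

Map every myotube you wound, and score whether it is still there an hour later. After partial knockdown, as many as half the short recordings may creep upward or level off too high to interpret, and forcing a cutoff would conceal that uncertainty.

1. Plate on gridded glass and check fusion, which annexin depletion can prevent. If it suffers, transduce about eight hours after switching to differentiation medium.
2. Measure depletion in myotubes by immunofluorescence, since blots include unfused cells.
3. Photograph fields with their grid codes, numbering targets and unwounded neighbors.
4. In 2 mM calcium, wound roughly one square micrometer at a dose most controls survive. Image every one to two seconds.
5. Rephotograph at one hour and calculate missing wounded cells over all wounded cells. Never discard a missing cell.

Aim for 100 cells per condition over five independent experiments, and confirm with a second shRNA. Findings vary between labs, so test the remaining cells for viability and check that neighbors stay attached in both groups.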